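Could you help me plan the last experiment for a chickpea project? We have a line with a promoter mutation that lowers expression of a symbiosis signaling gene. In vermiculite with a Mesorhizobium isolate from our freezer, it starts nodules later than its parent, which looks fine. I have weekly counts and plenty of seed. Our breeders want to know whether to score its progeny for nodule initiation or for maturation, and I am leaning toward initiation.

Calling this an initiation defect now could send the breeders after a delay peculiar to your isolate. With a less compatible partner, a partly functional plant can stall early while its parent seems untroubled, and a maturation problem can go unseen.

First, grow the parent under low nitrogen with several chickpea strains, including yours and a recommended inoculant, and rank them by dry shoot mass.

Next comes the decisive experiment. Set up both lines with your isolate and, alongside, the best other strain, using equal cell densities. Record primordia, white nodules and pink nodules separately, harvesting as the parent reaches each stage. Work out the mutant's shortfall within each strain, and test whether the two shortfalls differ. Keep extra plants for acetylene reduction, nodule sections and final shoot weight.

If initiation lags with both, it is a reasonable trait to score under these conditions. If it recovers with the better partner, report the lag as strain-dependent and look for a later defect that both share. I am extrapolating from one Medicago allele, so let this experiment decide for chickpea.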